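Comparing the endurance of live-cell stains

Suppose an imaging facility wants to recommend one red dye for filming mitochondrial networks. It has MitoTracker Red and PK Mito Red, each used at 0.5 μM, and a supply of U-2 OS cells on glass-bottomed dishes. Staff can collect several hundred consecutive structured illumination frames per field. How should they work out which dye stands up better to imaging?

A camera records fluorescence wherever the dye happens to be. In this experiment, MitoTracker Red becomes visible in the endoplasmic reticulum (ER) within tens of frames, and that signal keeps gaining relative to the mitochondria. The cells brighten briefly and then fade. PK Mito Red reaches the ER too, but later. Averaging over a whole cell counts this misplaced light, so a dye can appear more durable while its mitochondrial signal declines about as fast as its competitor's.

The essential measurement is mean intensity within mitochondria, taken in every frame. Begin by trying an automatic threshold on each image. Inspect the resulting masks, which must include dim mitochondria and leave out bright ER. Plot the mitochondrial and whole-cell means together. For each dye, give the number of frames to 20% loss and the final intensity as a fraction of the first, because differences can emerge late. The mitochondrial curve describes usable signal, since bleaching, leakage and swelling all contribute to it.

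Next, assess off-target fluorescence and swelling independently, as mitochondria can widen without visibly leaking. Line profiles compared with an ER marker locate the stray fluorescence. For swelling, measure full width at half maximum across mitochondria and report the frame at which it reaches 1.25 times the original width.

To characterize the facility's own settings, plot unscaled whole-cell, mitochondrial and non-mitochondrial intensities from one movie, and compare its first frame with an unexposed field in the same dish. An outside increase confined to the exposed field is driven by light, whereas an increase in both suggests time or loading. A purely relative increase may reflect either preexisting signal or new leakage concealed by bleaching.

Whole-cell ranking is adequate when the curves match and outside signal remains low. When they diverge, the facility should recommend the dye that performs better within mitochondria.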